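Dear student,

A marker is only known to be exclusive where someone has looked. Elsewhere, other cells may light up and be mistaken for the intended ones.

Fly researchers use a fluorescent switch to flag mutant ovary cells. Later in egg development, it can come on in normal cells as well, probably because repression no longer holds. These impostors dilute the apparent effect of the mutation.

Zebrafish researchers follow bone growth with calcein, which on the lower jaw also soaks into the dead tips of skin spikes. Unless the two are separated by depth or position, skin is measured as bone. The mechanisms differ, but both signals have an unrecognised second source.

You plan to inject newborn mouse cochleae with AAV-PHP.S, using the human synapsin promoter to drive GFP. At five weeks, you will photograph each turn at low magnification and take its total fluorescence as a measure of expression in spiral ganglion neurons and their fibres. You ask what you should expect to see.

You too would be assigning all the light to one population, so any second source would raise your estimate. Your promoter is the switch or the dye, and inner hair cells, sitting just where the fibres end, could be the normal ovary cells or the skin tips. A bright band of them might pass for dense nerve endings.

I would expect green neurons and suspect green hair cells. In neonatally injected gerbils, this same capsid and promoter can label most inner hair cells, though that doesn't establish what your mice will do. Find out by cutting sections about 220 µm thick, perpendicular to the modiolus, which keeps stretches of the hair cell row beside their neurons. Stain for GFP, calretinin and parvalbumin, take confocal stacks, and score each cell type separately.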